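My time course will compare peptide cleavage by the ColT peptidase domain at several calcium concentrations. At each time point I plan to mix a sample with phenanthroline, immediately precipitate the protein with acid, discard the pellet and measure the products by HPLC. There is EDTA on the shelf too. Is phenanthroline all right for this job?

Each HPLC peak will come from product made before I stopped that sample. Chelator choice matters when activity has to return: this domain recovers with zinc plus calcium after overnight EDTA, but not after phenanthroline. Labs differ on that, so for an add-back experiment I would check both. Here, though, the enzyme is precipitated and thrown away. The acid finishes the stopping, and I never ask that protein to work again, so reversibility has no bearing on my numbers. I'll use phenanthroline as planned.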